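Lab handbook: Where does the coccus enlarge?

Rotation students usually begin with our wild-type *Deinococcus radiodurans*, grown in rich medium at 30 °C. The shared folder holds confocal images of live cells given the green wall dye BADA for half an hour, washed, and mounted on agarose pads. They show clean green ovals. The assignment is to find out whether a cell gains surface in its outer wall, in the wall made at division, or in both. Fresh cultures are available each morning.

A half-hour BADA pulse labels the outer wall of this organism and leaves septa essentially dark, although they are growing. Ranking regions by brightness therefore misses septal growth, and one green oval may be two sisters. Use the contrast to follow each region over time.

1. Give exponential cells about 30 µM BADA for 15 minutes at 30 °C, add 15 µM Nile Red for 15 more, and wash. The membrane stain is essential because it reveals the septa.
2. Image an aliquot immediately and confirm green outlines with red-only septa. View the channels separately, since the weaker red can disappear in overlays.
3. Incubate the remainder for one measured doubling, roughly 130 minutes, and image again. Avoid two-laser time-lapse imaging, which can arrest growth.
4. Select 40–50 newly separated, symmetric pairs without fresh ingrowth per time point, across independent cultures. Starting pairs need fully green outer walls. Matching stages keeps cell-cycle differences out of the comparison.
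5. At the start, measure one cell's green wall and red-only septum. After the chase, measure green and red-only stretches around a daughter pair's exterior, because the old septum now faces outward. Omit the new septum, which has no starting counterpart.
6. Fit ellipses to the membrane outlines to capture their curvature. With semi-axes a and b, arc length is ∫√(a²sin²t + b²cos²t) dt over the parametric angle t. Green length is the perimeter minus the unlabeled arcs.
7. Compare each length between times by Mann–Whitney test. Longer green wall indicates peripheral growth, longer red-only wall indicates growth of septum-derived wall, and increases in both mean both expand.

The measurement requires normal doubling and label that stays where it was incorporated. Evidence for dark septa is limited, the cause is unknown, and faint labeling remains possible, so never skip step 2. Repeat that check for any other species or probe, including HADA.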